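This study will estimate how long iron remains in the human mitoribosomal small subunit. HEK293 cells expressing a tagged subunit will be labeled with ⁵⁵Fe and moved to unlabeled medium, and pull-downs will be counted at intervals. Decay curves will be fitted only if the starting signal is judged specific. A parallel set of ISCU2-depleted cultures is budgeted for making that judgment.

Failure of ISCU2 depletion to lower counts will not stop the study, since the resulting iron accumulation may inflate counts despite genuine clusters. Because laboratories report differing results, we will compare lysate, bait and tag-only counts with and without verified knockdown, and blot for recovery. A decrease with stable background and recovery will qualify the signal. Otherwise, we will co-deplete the cluster-ligating subunits mS25 and bS18m. If counts then fall toward background while lysate ⁵⁵Fe remains similar, we will fit the curves as turnover of particle-associated iron.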